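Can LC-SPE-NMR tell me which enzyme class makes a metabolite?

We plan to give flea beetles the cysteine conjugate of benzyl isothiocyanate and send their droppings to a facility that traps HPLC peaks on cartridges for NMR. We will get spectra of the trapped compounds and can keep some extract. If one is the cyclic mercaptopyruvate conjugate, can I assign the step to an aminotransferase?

Run LC-MS on the crude extract first, alongside a precursor-free diet control, and look 0.984 Da below your compound. That is where its 4-amino analogue, which retains the cysteine nitrogen, would appear.

With sulforaphane metabolites from cabbage stem flea beetles, this analogue partly turns into the 4-hydroxy conjugate during solid-phase extraction and preparative HPLC, to an unmeasured extent. Your facility uses similar steps, so a correct NMR assignment cannot tell you when the nitrogen left. Conversion is not established for the benzyl compound, so check yours.

If the peak appears, feed the [¹³C₃,¹⁵N]cysteine conjugate. The amino form gains four daltons and the hydroxy form three. Reinject any isolated amino fraction over time, watching for hydroxy to grow at its expense. If the peak is missing, earlier conversion remains possible.

Then try testing whether tissue extracts require a keto acid or oxygen for each product, although oxidation does not always need oxygen. Leave the step as either transamination or amino-group oxidation, or both, until an enzyme assay decides.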